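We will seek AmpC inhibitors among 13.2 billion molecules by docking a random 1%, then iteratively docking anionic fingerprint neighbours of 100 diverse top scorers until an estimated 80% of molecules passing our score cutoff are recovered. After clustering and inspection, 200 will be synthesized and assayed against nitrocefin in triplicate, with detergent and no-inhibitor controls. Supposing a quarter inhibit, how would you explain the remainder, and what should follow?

Picture one of your anions leaving its stock for the assay buffer. Within moments it is surrounded by water and settles into its preferred protonation state. While the plate waits, it could precipitate or hydrolyse, but most small, inspected anions should stay dissolved and intact, and detergent discourages clumping. Such losses might explain a few failures, but hardly 150.

Then it meets AmpC. To bind, it must shed water, adopt the docked shape and give up its freedom of movement, all costs that docking estimates crudely. When nitrocefin arrives, it must also compete. An error of just 1.4 kcal/mol means tenfold weaker binding, enough to leave it mostly in solution throughout the read.

Would a molecule your search missed fare better? Fingerprint searching can overlook isolated chemotypes, but those passed the same imperfect cutoff. If your recovery estimate holds, even twice the hit rate in the missing fifth would raise the overall rate only from 25% to roughly 30%, and there is no particular reason to expect that advantage.

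I would therefore explain the remainder mainly as ordinary docking false positives: intact molecules binding too weakly to register. Fifty inhibitors from 200 is a good result, and exhaustive docking is unlikely to improve that proportion much. Take the hits through identity and purity checks, concentration-response curves and competition kinetics, then seek structures and analogues for the best distinct series. Use the inactives to look for recurring scoring errors, such as strained poses or buried, unpaired polar groups.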